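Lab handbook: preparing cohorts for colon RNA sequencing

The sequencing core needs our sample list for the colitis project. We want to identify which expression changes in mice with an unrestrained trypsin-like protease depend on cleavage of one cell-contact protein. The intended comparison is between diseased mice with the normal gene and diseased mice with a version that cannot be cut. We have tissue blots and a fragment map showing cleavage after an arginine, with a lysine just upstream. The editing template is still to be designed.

The upstream lysine makes this a dibasic site, which invites mutating both residues. Doing so can mimic a knockout, filling the gene list with injury responses caused by the allele itself.

1. **Encode glutamine at the mapped arginine and spare the lysine.** This may stop most excess cutting at less cost to function. Extend the edit only if blots of diseased colon still show substantial cleavage.

2. **Qualify the mice before booking sequencing.** Assess survival, histology and gut permeability in otherwise normal homozygotes, wild types, substrate knockouts and protease knockouts. Normal protein levels, staining and dimers can hide severe dysfunction, and experience with the single change is limited to one protein.

3. **Drop any line that resembles the substrate knockout.** Its transcripts would confuse lost function with blocked cleavage. Similarity to the protease knockout instead suggests a need for normal processing.

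4. **Collect after disease begins but before the allele's own defects appear.** Later samples mix the two effects.

5. **Submit edited and unedited mice from both healthy and diseased backgrounds.** The healthy pair exposes changes due to the edit alone.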